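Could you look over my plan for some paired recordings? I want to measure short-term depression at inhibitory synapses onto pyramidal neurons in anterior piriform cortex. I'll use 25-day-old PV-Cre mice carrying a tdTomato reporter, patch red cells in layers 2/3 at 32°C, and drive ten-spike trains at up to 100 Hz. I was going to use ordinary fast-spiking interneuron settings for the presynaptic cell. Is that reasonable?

Yes, those settings suit your cells. The fast-spiking assumption fails in this region with the G42 line, whose sparse, mostly deep cells adapt strongly and have broad spikes and high resistance in young mice. You are targeting PV-Cre cells in layers 2/3, and those are fast-spiking in piriform cortex.

I would run it this way:

1. Patch a red cell and run your routine current steps. Expect narrow spikes and sustained rapid firing.
2. Patch a nearby pyramidal neuron and clamp it well away from the chloride reversal potential.
3. Evoke presynaptic spikes with pulses of 1–2 ms, raising the amplitude until each pulse reliably gives one spike.
4. In connected pairs, deliver your trains with 15–20 seconds between sweeps, and monitor series resistance.
5. Average the sweeps and divide each response amplitude by the first to quantify depression.

Fix some tissue for the usual parvalbumin stain to confirm the labeling, and go ahead with the full frequency range, including 100 Hz.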